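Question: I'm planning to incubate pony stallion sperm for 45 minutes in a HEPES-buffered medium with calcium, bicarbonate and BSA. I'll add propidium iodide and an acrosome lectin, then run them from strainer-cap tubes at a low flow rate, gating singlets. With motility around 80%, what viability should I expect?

Best answer: Both strainer and gate sort cells by whether they're attached to something. When attachment varies with identity, the survivors of that sorting are a skewed sample. Deer parasite surveys that use only hides can miss an entire worm species, because its nodules stay on the carcass.

In your capacitating medium, motile sperm adhere to each other and get left out, while dead ones pass through. Expect a misleading 50–60% viability, along with too high a total acrosome reaction.

Switch to a fixable viability dye for 30 minutes, then fix in 2% paraformaldehyde before attempting dispersal, which damages live cells. Wash, treat for ten minutes with 1% Triton X-100, wash, and label with FITC-PSA in Accumax. Bright now means acrosome-intact. Confirm that viability roughly matches or exceeds total motility.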